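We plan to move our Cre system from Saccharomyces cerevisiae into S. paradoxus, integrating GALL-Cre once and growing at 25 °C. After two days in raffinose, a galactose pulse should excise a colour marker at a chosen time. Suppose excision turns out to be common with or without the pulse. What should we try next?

Question the off state you borrowed. Repression is often partial, and irreversible events accumulate under even slight activity. Transfers can make things worse: a tetracycline switch that is tight in E. coli can stay on in Pseudomonas. I would suspect early Cre production, making excision look unrelated to your promoter.

Resist weakening the promoter further. In S. cerevisiae, GALL is fiftyfold weaker than full-length GAL1 when induced, yet leakier in raffinose, probably because truncation disrupts the Gal4 site pair needed for Gal80 repression. That ranking needs checking in your species. Compare both with stable, single-copy reporters in raffinose, subtracting reporter-free cells. Take the tighter, maintain it on glucose, shorten the raffinose growth and recount excision without galactose.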